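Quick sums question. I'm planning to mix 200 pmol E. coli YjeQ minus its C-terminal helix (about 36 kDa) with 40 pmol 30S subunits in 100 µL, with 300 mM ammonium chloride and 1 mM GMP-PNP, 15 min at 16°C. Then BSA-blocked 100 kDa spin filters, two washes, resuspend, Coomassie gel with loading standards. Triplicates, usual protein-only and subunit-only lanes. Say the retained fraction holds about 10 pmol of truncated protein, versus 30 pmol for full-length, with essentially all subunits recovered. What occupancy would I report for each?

Occupancy is the amount of YjeQ retained with the subunits divided by the amount of subunits recovered. The mixture contains 2 μM protein and 0.4 μM 30S, so protein is in fivefold excess and the subunits set the ceiling. With essentially complete recovery, the denominator is 40 pmol. The retained 10 pmol of truncated protein is about 0.36 μg, which is readily measured against standards on a Coomassie gel.

One possible distortion is truncated protein sticking to the filter despite blocking, or otherwise failing to wash through. Accounting for the whole signal would take retention of 5% of the input, and each 2 pmol of background would add 0.05 to the apparent occupancy. However, a soluble 36 kDa protein should largely pass a blocked 100 kDa membrane over two washes, and the protein-only lane measures exactly this background. A band approaching 0.36 μg would be obvious there. With that lane essentially empty, no correction is needed, and any faint band can simply be subtracted.

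Some bound protein may also dissociate during washing, particularly in 300 mM ammonium chloride. That means the figures describe complexes surviving the procedure and should not be converted into equilibrium dissociation constants. It does not undermine a comparison between proteins handled identically, since faster loss would itself reflect a less stable complex.

The occupancies to report are 10/40 = 0.25 YjeQ per 30S subunit for the truncated protein and 30/40 = 0.75 for full-length. Assuming one site per subunit, these are 25% and 75% occupancy after washing, so the truncated protein retains one third of the full-length binding under these conditions.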